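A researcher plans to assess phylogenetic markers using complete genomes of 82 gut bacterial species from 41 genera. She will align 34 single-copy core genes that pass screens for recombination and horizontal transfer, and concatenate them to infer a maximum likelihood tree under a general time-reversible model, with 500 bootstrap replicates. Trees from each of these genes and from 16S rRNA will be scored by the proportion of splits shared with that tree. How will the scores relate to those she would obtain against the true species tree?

The signal starts as substitutions along the species history, passes into 34 alignments and is pooled into a reference. With 82 species, a resolved unrooted tree has 79 internal splits. Each incorrect reference split can change a marker's score by at most about 1.3 percentage points, so the scores can be badly wrong only if the reference has many errors.

One concern is that each core gene helps build the tree against which it is judged, whereas 16S does not. A long or variable gene can tip an uncertain branch towards its own answer and then receive credit for agreeing. However, the average gene supplies only about 3% of the alignment, and the screens remove the main sources of strong conflicting signal. A few genes would have to overrule the rest at many branches to reshape the ranking. Their influence is more likely to be confined to a few nearly tied splits.

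A second concern is error shared among genes. Gut bacteria vary widely in GC content, and third codon positions saturate over deep divergences. A general time-reversible model with one base composition can turn those features into incorrect groupings, even with high bootstrap support. This mainly threatens short, deep branches, while most splits within and among related genera should be secure. As a rough illustration, five wrong splits would move any score by at most six points, and usually less, because individual genes often miss both the true and the reference resolution.

The scores should therefore track those against the true tree fairly closely, probably within a few points, with a slight upward bias for core genes, especially long ones, that 16S does not receive through inclusion. Large differences between markers should hold, while near ties may reverse. Scoring each gene against a reference built without it would remove the self-inclusion advantage, although shared model error would remain.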